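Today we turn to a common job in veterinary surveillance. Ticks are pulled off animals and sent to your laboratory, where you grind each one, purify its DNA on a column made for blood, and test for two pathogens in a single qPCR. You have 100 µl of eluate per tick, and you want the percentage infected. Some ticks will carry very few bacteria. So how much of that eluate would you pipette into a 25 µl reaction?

Many of you said ten microlitres, but the safer answer is two. Along with DNA, you may be pipetting something that stops the reaction. We do not know what it is, but it seems to follow attachment to a host, and it turns up in flat ticks too. You will probably see no late curves. Certain extracts simply give nothing, for one pathogen or both, and you score infected ticks as clean.

What does the smaller volume cost? With N copies in eluate volume V, testing a total volume v detects at best 1 − exp(−Nv/V). For 100 copies in 100 µl, duplicate 2 µl wells give 98%. For lighter infections, add wells.

Laboratories disagree about this inhibition, so test for it yourselves. Gather forty to fifty negative extracts across your hosts and feeding stages. Seed the master mix with both targets, include a control without extract, and try two, five and ten microlitres. Now count the blanks, target by target. Your working volume must produce none, and any negative obtained above it gets tested again.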